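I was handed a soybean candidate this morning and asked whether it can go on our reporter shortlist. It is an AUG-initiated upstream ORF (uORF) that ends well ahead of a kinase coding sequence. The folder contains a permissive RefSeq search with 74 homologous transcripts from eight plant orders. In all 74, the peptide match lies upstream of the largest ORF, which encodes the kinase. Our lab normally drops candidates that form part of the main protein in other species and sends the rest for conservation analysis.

Every match is outside the largest ORF, so I have no fused transcripts to explain. That determines whether I can trust our routine here.

I would distrust it if a minority of homologues had the peptide joined to the kinase. Real regulators can show such joining in around a quarter of transcripts, even in distant plants, because of splice variants. Our rule would then throw out a plausible candidate, and I would need to compare its fused fraction with those of known regulators. With zero out of 74, there is nothing for the rule to misread, and tuning a cutoff could not change the decision.

I will pass it on as usual. Next I will confirm that the same stretch of peptide is conserved in at least three orders, take one sequence from each order, and look for a median pairwise Ka/Ks below 0.5. If that holds and the routine protein and isoform lookups are clean, it goes on the shortlist. Whether it regulates anything is for the reporter to address.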